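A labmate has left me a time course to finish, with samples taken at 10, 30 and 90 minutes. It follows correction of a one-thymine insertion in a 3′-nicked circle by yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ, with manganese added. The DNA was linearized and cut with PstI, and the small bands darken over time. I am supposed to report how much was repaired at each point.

These bands arise through repair, but also when PstI nicks an unrepaired site's insertion-free strand opposite a nearby Mlh1-Pms1 incision. Both can accumulate with time.

I will therefore repeat the series alongside one lacking only polymerase, keeping Msh2-Msh6 so that incision continues. At each time, I will report 100 × fragments / (fragments + full-length linear DNA) for both, taking the difference as approximate repair.

Dropping Msh2-Msh6 could boost polymerase δ strand displacement, so I will not subtract that condition. Mispair-binding-defective Msh2-Msh6(F337A) will tell me whether recognition is required.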